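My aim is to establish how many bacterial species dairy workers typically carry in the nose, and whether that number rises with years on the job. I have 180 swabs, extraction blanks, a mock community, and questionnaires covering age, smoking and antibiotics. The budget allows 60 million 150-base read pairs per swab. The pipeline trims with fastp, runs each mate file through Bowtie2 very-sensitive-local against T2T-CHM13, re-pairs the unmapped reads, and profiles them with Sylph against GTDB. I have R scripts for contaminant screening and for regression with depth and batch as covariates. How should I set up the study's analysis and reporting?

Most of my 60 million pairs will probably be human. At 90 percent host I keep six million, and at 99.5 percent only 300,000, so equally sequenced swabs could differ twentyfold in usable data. With so few reads supporting the rare species, could the step that discards reads be setting my count? Local alignment accepts short matches, and either mate can condemn a pair, so scarce bacteria might fall below detection. A gentler filter might instead leave human reads that support false calls. A mock of abundant species would probably show neither effect.

The size of this cannot be reasoned out. Limited experimental evidence from nasal data suggests that strict filtering can lower Sylph richness by roughly two-thirds while overall composition barely moves, and which count is truer remains unresolved.

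I will keep the input reads and profile every swab twice, after my present filter and after default end-to-end alignment to the same reference. Both versions will get the same contaminant screen and the regression on tenure, adjusted for bacterial depth, batch, age, smoking and antibiotics. I will report both typical counts, each swab's fractional loss and both slopes, and claim a rise with tenure only if it holds under each filter.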